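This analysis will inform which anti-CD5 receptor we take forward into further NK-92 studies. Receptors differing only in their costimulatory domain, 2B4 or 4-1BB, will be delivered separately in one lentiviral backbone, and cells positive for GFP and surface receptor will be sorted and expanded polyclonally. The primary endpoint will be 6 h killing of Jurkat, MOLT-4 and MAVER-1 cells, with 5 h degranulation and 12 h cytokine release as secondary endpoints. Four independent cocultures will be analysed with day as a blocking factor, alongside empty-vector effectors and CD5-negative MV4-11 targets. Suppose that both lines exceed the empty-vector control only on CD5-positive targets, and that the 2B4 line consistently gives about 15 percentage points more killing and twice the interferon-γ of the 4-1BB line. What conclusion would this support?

Let's follow the receptor from vector to readout. We start with one backbone and the same binding domain, but two transductions, so copy number and surface density could differ. Sorting for both GFP and surface receptor removes non-expressing cells, and polyclonal expansion averages over integration sites. Sorting does not equalise density, but to explain a consistent killing advantage and doubled interferon-γ we would probably need a substantial difference, roughly severalfold, or marked loss of expression in one line. Nothing suggests that, and comparing receptor staining at assay time will show it easily. If the domain itself modestly improves surface expression, that is part of the construct's performance anyway.

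Next, could the receptor be used up before it meets a target? In T cells, an anti-CD5 receptor meets its own antigen and can cause fratricide and chronic stimulation. NK-92 cells are CD5-negative, so that route is effectively closed.

Then we reach the coculture, where dead targets and cytokine could reflect a generally more active line. But neither line exceeds the empty-vector control on MV4-11, so the extra activity depends on target recognition. Killing and interferon-γ also agree despite being measured in different ways at different times. The direction makes sense, since 2B4 is a native NK activating receptor whose signalling machinery these cells possess.

We can conclude that both receptors confer CD5-directed activity, and that the 2B4 construct gives stronger short-term killing and interferon-γ release in these NK-92 lines. That supports taking 2B4 forward, with surface staining reported alongside. Persistence and efficacy in vivo remain questions for the next studies.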